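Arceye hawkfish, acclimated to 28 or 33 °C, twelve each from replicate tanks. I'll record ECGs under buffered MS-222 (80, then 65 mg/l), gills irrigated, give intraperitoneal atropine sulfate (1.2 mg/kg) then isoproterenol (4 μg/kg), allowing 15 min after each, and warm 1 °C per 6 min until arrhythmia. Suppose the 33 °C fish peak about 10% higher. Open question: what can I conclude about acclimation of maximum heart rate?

Atropine removes vagal slowing of the pacemaker, and isoproterenol stimulates its β-adrenergic receptors. Anaesthesia removes activity and handling responses, while gill irrigation maintains the oxygen supply. Warming then drives the stimulated heart rate upward until it peaks and the rhythm fails, so the peak measures the heart's capacity under standardised conditions.

Could these doses be too low for hawkfish? They are conventional doses for this assay in teleosts, and 15 minutes each is reasonable for absorption in a small, warm fish. Both groups receive the same dose per kilogram, so a shared shortfall would lower both peaks and largely preserve the comparison. To create a 10% gap, the drugs would have to work appreciably less well in the 28 °C fish. Atropine at 1.2 mg/kg is a generous blocking dose, and once vagal tone is gone, isoproterenol usually adds only a modest increment. Underdosing is therefore an unlikely explanation for the difference.

Provided that the difference holds statistically with tank accounted for, I can conclude that acclimation to 33 °C raises peak maximum heart rate by about 10% relative to 28 °C. This is thermal plasticity in the cardiac ceiling. I will report the temperatures of peak rate and first arrhythmia alongside it, since these show whether the warm-acclimated hearts reached that higher peak by continuing to accelerate to higher temperatures.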